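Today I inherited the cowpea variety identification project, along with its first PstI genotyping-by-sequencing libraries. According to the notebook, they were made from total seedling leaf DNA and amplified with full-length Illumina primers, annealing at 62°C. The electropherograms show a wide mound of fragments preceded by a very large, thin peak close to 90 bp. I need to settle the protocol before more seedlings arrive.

I could assume dimer, but in common bean such a peak probably arises from primers partially matching mitochondrial DNA. That is unestablished for cowpea, so I will process mitochondrial, chloroplast, nuclear, total and lambda DNA alongside water. Product in water or lambda would implicate reagents. If only total and mitochondrial DNA yield it, I will extract from nuclei pelleted after a 0.5% Triton X-100 wash and use two-step PCR with 72°C annealing, reducing both the template and weak priming. I will compare traces before size selection, which would mask either cause.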